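Can a mutant lose more than its name admits? The gene regulator YAP is given the S94A mutation to disconnect it from its partner TEAD, but this also weakens association with another partner, SRF. In mammary cells, responses that need SRF vanish and TEAD is wrongly credited. Wherever functions share a structure, damaging it can exaggerate the importance of one.

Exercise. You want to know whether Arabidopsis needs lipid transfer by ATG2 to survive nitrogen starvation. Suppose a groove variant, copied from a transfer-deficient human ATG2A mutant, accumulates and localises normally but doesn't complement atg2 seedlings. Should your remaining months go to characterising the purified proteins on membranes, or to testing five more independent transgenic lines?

Solution. The groove variant matches S94A, transfer matches TEAD binding, and membrane tethering may match SRF binding. If so, every new line would repeat the same overstatement of transfer. TEAD can be depleted separately, but ATG2 performs both jobs itself, so they must be measured.

Choose the purified proteins. Limited evidence indicates that published ATG2A transfer mutants can also tether badly, which correct abundance and location don't exclude. The plant variant needs its own check. Compare fluorescent liposome capture by bead-bound membranes at several subsaturating protein concentrations and with none, then assay transfer under matched conditions. Only lost transfer with preserved capture supports the claim.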